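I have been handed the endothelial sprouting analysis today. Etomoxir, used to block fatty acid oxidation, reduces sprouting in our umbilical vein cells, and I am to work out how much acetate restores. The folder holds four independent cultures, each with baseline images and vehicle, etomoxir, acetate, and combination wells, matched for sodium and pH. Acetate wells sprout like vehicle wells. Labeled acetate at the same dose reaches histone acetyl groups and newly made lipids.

A combination well reflects both what a supplement repairs and what it does to cells on its own. If those effects oppose each other, a real rescue can disappear. I know this can happen in airway epithelium, where 5 mM acetate or citrate can stop differentiation despite pH adjustment, possibly by restraining fatty acid oxidation. Showing that acetyl-CoA rose would not save that experiment.

There I would lower the dose before measuring metabolites. I would also block SLC25A1 or ATP citrate lyase to see whether limiting cytosolic acetyl-CoA copied the defect, accepting a null only after confirming depletion and trying knockdown or BMS-303141.

Results are mixed across labs and cell types, so anyone doing this should look at their own supplement-only wells. Mine sprout normally, at the rescue dose and in the same cultures. The label also shows that acetate reaches the nuclear and cytosolic pool. The ordinary rescue analysis is appropriate, and I will go ahead with it.

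First, I will use the baseline images to confirm that vehicle cultures sprouted as expected.

Second, I will average sprout length within each culture and condition, then take logs. My sample size is four, however many sprouts were photographed.

Third, I will calculate the means for vehicle (V), etomoxir (I), acetate (S), and both (B). Because S is close to V, the expected upper limit, (S − I)/(V − I), is close to one.

Fourth, I will report the fraction rescued, (B − I)/(V − I), with an interval that respects the pairing within cultures.

Substantial recovery will support an acetyl-CoA shortage. A tight estimate near zero will count against a shortage in the pool acetate supplies, while a wide interval will leave the question open. I have no reason to delay the report for a dose titration.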